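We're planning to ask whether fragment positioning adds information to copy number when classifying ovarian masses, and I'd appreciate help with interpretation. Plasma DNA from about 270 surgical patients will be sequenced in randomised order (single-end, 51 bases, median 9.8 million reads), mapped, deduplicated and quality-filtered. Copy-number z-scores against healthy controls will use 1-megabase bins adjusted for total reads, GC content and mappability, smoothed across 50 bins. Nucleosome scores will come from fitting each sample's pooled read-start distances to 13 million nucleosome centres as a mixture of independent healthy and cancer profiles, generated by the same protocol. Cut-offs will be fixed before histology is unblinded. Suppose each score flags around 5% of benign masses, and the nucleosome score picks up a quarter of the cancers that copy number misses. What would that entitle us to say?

Let's first ask what a useless second score would do. If it flagged 5% of benign masses, it would also flag about 5% of the cancers that copy number misses. We have 25%. If, for illustration, 60 cancers were missed, that is 15 recovered against about three by chance. With only a dozen missed, we could say much less.

Could depth produce that gap? At 9.8 million reads, we have roughly 3,000 per megabase and 150,000 per smoothed window, giving counting noise near 0.3%. Unusually shallow libraries could still have inflated z-scores, but that would affect benign samples too. The nucleosome score has less than one read per nucleosome, yet it pools millions into one profile, so depth mainly changes its precision. To manufacture a fivefold excess, depth would have to shift that fit strongly and also track malignancy. With randomised sequencing and references made by the same protocol, that is unlikely.

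We should also count the cost of having two chances to call a positive. Accepting either score could flag up to about 10% of benign masses, and simply relaxing the copy-number threshold that far would recover some cancers too. To match our result, though, a quarter of the missed cancers would have to sit in the narrow score range holding just 5% of benign masses. We can check that directly by comparing at matched specificity.

Given a reasonable number of missed cancers, we could say that fragment positioning carries diagnostic information that this copy-number call misses, recovering a quarter of its false negatives for at most about five additional percentage points of false positives. We would report the combined sensitivity and specificity together. The claim applies to this broad-scale copy-number score in surgical patients, and does not mean the recovered tumours lack copy-number changes.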